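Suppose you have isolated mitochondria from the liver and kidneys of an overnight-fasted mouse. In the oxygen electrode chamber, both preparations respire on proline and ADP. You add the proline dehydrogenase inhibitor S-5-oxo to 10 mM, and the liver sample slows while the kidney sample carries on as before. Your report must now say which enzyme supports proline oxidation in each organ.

Traces like these arise because the effect of S-5-oxo depends on the tissue. At 10 mM it inhibits proline-driven respiration in mouse liver mitochondria but leaves kidney respiration essentially unchanged, although both use proline dehydrogenase, or ProDH. Take the kidney trace at face value and you will go hunting for a second enzyme without good reason.

The step that matters most is to repeat the experiment with tetrahydro-2-furoic acid, THFA, which works in both organs. Supply 5 mM proline and 2 mM ADP, then test 2, 5 and 10 mM THFA, looking for a graded decline. Keep proline fixed, since it competes with the inhibitor. Leave out glutamate and malate, which mask its contribution, and succinate, which acts synergistically with it.

Next, check the enzyme itself, with no inhibitor and with equal doses of each compound. Incubate 0.25 mg mitochondria with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C. Add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes and read at 440 nm against a proline-free blank. Divide absorbance by (2.58 × path length in cm) to get product in mM.

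Finally, follow membrane potential. Polarization on proline should withstand rotenone and atpenin A5 but collapse with myxothiazol. If it also responds to THFA, assign it to ProDH, whatever S-5-oxo did.

Why do the organs differ? We don't know. The evidence comes from one laboratory, and less proline or longer exposure might uncover an effect in kidney. So validate your inhibitor in every tissue you use, and run liver as a positive control whenever you try S-5-oxo.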